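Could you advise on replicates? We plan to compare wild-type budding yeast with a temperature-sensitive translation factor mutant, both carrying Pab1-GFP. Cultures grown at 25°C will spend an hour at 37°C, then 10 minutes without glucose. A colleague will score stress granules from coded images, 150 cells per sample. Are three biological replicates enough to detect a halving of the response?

Scoring bias is the usual worry with foci, but your coded images take care of that. My concern is that your only reference is itself heavily treated. When preparation depresses a control, the difference you are seeking shrinks, and replication just measures the shrunken difference more precisely.

Gene editing offers a comparison. Control clones taken through selection can make much less of the target protein than their parents, possibly hiding what a knockout does. Your warmed wild type may similarly be partway to the mutant phenotype, so you could dismiss a real defect.

An hour at 37°C can suppress starvation-induced granules without any mutation. Use about 10 minutes in prewarmed 37°C medium, leaving half of each culture at 25°C. Pilot wild type first, calculating induction as the percentage of starved cells with foci minus that of fed cells. If shifting weakens it, shorten or cool the hold instead of starving longer. An hour at 33°C is another option. Then take three replicates as your minimum, and use the pilot's variability to size a test of whether shifting costs the mutant more induction than wild type.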